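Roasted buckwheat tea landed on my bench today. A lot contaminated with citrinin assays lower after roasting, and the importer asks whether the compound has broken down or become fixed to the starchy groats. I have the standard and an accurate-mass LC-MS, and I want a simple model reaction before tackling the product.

I'll heat citrinin dry with starch itself (140 °C, 60 minutes), then digest with heat-stable α-amylase in water (95 °C, 30 minutes). Methyl glucoside is easier, but it can use up citrinin without leaving detectable conjugates, so its negative result wouldn't exclude binding. Because the intact ester scarcely shows, my targets are citrinin plus sugar minus both water and CO₂: m/z 369.154, 531.207 and possibly 693.260 in positive mode. These assignments remain provisional, so I'll check them against starch and citrinin heated and digested separately.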